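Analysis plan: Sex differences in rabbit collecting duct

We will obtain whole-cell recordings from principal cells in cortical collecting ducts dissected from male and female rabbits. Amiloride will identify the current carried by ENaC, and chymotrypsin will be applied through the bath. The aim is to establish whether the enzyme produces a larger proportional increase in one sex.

Such recordings can combine transient activation with spontaneous run-up, making plateau ratios unreliable. Mouse tubule responses to trypsin decline after about 3–5 minutes, but that timing may not transfer, so pilots will fix one reading time, provisionally +3 minutes after addition. We will cycle amiloride every two minutes throughout and express each cell's amiloride-sensitive current at that time relative to its value at −1 minute. Separate cells will undergo an identically timed mock exchange. The endpoint will be each treated cell's normalized current minus the mock mean for the same sex.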